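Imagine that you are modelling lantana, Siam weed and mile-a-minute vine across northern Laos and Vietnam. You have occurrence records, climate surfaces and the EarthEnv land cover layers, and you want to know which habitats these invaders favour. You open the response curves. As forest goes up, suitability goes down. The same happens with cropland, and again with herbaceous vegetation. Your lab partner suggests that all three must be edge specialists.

Before you agree, ask what a forest score of 40 means. Perhaps the pixel is partly wooded, or perhaps the maps merged to make that layer contradicted one another. Contradiction scatters the score among classes, so plants in badly mapped places seem to reject everything. Take the highest score in each pixel across all land classes, leaving out open water, and map it. Are your suitable sites where that number is low? Do presences fall below background points? If so, report that suitability coincides with uncertain classification, and claim neither avoidance nor edge habitat without independent evidence.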